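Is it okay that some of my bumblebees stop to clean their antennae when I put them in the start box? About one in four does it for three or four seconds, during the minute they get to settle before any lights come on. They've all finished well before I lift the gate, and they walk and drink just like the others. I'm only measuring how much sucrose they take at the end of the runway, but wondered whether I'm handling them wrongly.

Yes, that's fine. Bumblebees routinely clean their antennae, especially after being moved, and a few seconds of it doesn't suggest poor handling. Yours finish well before the gate opens and then walk and drink normally, so there's no reason to expect it to affect sucrose intake. Your settling minute is doing its job, so keep those bees in the dataset and carry on as you are.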